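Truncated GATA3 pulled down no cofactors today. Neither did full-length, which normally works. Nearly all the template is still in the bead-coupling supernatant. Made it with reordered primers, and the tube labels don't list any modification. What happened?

Your reordered primer almost certainly lacks its 5′ biotin. The PCR would work normally, but the product would stay in the supernatant, leaving neither GATA3 protein any DNA to bind on the beads. Today's result therefore says nothing about the truncation.

1. Check the order confirmation or specification sheet. If biotin is missing, reorder that primer with 5′ biotin or biotin-TEG. The other primer stays unmodified.
2. If biotin is listed, couple old and new templates side by side, if you have any old left, and run the inputs and supernatants on a gel. If only the new one fails, clean it up again, since leftover biotinylated primer competes for streptavidin. If that doesn't help, ask for a resynthesis.
3. If both templates fail, use fresh beads and fresh coupling buffer with 1 M NaCl final.

While you wait, any remaining old biotinylated primer will work with the new unmodified partner. Keep today's supernatant too, since the DNA can be cleaned up for use as a free competitor.

Before using more protein or extract, confirm that most of the new template disappears from the supernatant during coupling. Then repeat with full-length and truncated GATA3 together, blotting for GATA3 as well as the cofactors so you can distinguish lost DNA binding from lost recruitment.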